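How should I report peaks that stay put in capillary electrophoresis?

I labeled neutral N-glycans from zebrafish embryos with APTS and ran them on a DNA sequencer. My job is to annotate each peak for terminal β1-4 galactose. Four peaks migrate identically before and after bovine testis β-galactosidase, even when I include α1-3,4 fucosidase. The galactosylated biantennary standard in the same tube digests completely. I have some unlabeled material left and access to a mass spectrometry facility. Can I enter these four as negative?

**Best answer**

Enter them as "resistant, unresolved" for now. Zebrafish glycans can carry a second galactose, linked β1-4 to the galactose of a Lewis x antenna. Bovine testis galactosidase leaves this Galβ1-4Gal cap in place, and the cap keeps α1-3,4 fucosidase from removing the fucose. A glycan capped on every antenna would behave just like your four peaks, although it ends in the very residue you want. Your standard proves activity only on galactose attached to GlcNAc.

Here is how to settle it.

1. Fractionate the spare material, obtain compositions by LC-MS, and label a portion of each fraction with APTS to match it to your peaks. For unlabeled reducing glycans, [M+Na]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 41.000.
2. Subtract three core mannoses and one galactose per antenna. Leftover hexoses suggest caps, though extra mannose or different branching could explain them. Free glycans may have just one core GlcNAc.
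3. Digest with a β1-4-specific galactosidase beside an inactive-enzyme control, since the bovine enzyme also cuts β1-3. Include a known Galβ1-4Gal glycan. The *Streptococcus pneumoniae* enzyme may remove the cap, but you must test that.
4. Give resistant fractions fucosidase, then galactosidase. Losses of 146 and then 162 Da support ordinary Lewis x.
5. Fragment the survivors and partial products. A Hex2HexNAc1dHex1 antenna ion supports a cap without proving its linkage.
6. Apply a cap-validated enzyme, then fucosidase, then galactosidase, checking every loss. Lacking such an enzyme, use authentic standards or methylation analysis and NMR.

Report "present" on linkage-specific or independent structural evidence. Report "absent" only if composition, structure, or digests validated on capped and fucosylated antennae exclude the residue. The two resistances are qualitative observations from egg glycans, so nobody can infer from them how many of your peaks are affected.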